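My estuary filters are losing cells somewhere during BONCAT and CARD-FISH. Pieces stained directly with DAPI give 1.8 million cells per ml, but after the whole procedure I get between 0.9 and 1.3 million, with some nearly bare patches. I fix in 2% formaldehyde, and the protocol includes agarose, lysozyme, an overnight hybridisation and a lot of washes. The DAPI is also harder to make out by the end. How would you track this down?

Bare patches point to cells detaching, most likely from uneven or peeling agarose. Overdigestion comes next, and weak DAPI may also be hiding cells that remain.

To separate these, take duplicate pieces from one filter after embedding, lysozyme, click, hybridisation and amplification. Stain them all freshly with DAPI and count alongside an untreated piece, using random fields that include the bare areas.

- If patches appear while the remaining cells look normal, improve the embedding. Dip in 0.1 to 0.2% low gelling point agarose at 35 to 40 °C, dry at about 37 °C, and wet with ethanol before lifting. Wash gently in dishes, without squirting or letting pieces rub together.
- If counts fall after lysozyme or cells look ghostly, halve the digestion time (10 mg/ml for an hour at 37 °C is typical), checking that FISH counts hold. Use fresh fixative for an hour at room temperature or overnight cold.
- If counts fall during hybridisation, try two to three hours and keep the chamber humid.
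- If restaining restores the count, the problem is visibility. Copper and hot formamide can weaken DAPI staining, so keep the click to 30 minutes with THPTA and aminoguanidine, and use mountant containing 1 µg/ml DAPI.

Aim for about 90% recovery. If you can't reach it, take abundance from directly stained pieces and report the loss, since it may be selective.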